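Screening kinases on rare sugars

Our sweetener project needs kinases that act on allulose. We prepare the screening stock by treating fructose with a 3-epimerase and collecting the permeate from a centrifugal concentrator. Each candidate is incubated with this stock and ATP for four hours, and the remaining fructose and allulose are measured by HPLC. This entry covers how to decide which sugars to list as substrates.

1. Add extra fructose to a portion of permeate and follow it for four hours without kinase. Rising allulose reveals epimerase, which would let a fructose-specific kinase deplete both sugars. Unspiked stock is already at equilibrium and tells you nothing. How often membranes let activity through is unknown, so check each batch.

2. If the stock is active, try another removal method, such as capturing tagged epimerase on resin. Repeat step 1 and measure sugar recovery, since cleanup can fail or lose material.

3. Identify the sugar phosphates at early and late times. Two shrinking sugar peaks with only one product suggest interconversion, provided that two products are not coeluting.

4. Give each kinase pure fructose and pure allulose in separate tubes. These reactions tie each product to its source.

5. Compare sugar loss with sugar phosphate and ADP formation against a blank lacking kinase, because losses can have other causes.

List allulose only when its own phosphate forms in a reaction shown to lack epimerase activity.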